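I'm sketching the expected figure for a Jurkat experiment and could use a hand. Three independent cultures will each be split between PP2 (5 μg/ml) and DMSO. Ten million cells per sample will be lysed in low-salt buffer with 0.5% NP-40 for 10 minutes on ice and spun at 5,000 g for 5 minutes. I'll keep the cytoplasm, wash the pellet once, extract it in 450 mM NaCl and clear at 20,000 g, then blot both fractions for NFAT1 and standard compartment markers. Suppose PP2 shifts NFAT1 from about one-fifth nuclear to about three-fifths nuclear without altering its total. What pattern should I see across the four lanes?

I'll start by giving each sample 100 units of NFAT1. With DMSO, 80 are cytoplasmic and 20 nuclear, while with PP2, 40 are cytoplasmic and 60 nuclear. The question is whether the preparation preserves that split.

Could nuclear NFAT1 leak out during lysis or stay behind in the final pellet? Ten minutes in cold 0.5% NP-40 ordinarily opens Jurkat cells while leaving nuclei recoverable, and 450 mM NaCl extracts most transcription factors well. Some loss is possible, but erasing a threefold difference would require nuclear recovery from PP2 cells to be only a third of that from controls, and I see no reason for that. Lamins and histones remain largely insoluble at this salt concentration, so I would choose an extractable nuclear marker such as Sp1 or HDAC1.

I also wonder about loading. Equal cell equivalents will display the proportions directly. Equal protein masses will overrepresent the nuclear fraction, because it contains less total protein, perhaps by a rough factor of two to four. That would alter comparisons between compartments, but leave the treatment comparison within each compartment intact.

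For equal cell equivalents, I would draw DMSO cytoplasm, DMSO nucleus, PP2 cytoplasm and PP2 nucleus at relative intensities of about 4:1:2:3. The cytoplasmic signal halves, the nuclear signal triples, and each treatment's pair adds up to the same total. Nuclear NFAT1 may run slightly faster because it is less phosphorylated, so I would quantify the whole band cluster. Tubulin or GAPDH should be strong and equal in the two cytoplasmic lanes, and the nuclear marker equal in the two nuclear lanes, with little crossover.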